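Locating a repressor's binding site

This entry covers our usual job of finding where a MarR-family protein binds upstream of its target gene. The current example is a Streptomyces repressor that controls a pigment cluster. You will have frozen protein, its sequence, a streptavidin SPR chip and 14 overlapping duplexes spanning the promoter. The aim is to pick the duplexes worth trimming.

Most people screen in plain HBS-EP+, which lacks reductant. An oxidized repressor can then respond strongly on every duplex, probably as disulfide-linked multimers.

1. Check for cysteines, because one per monomer can bridge dimers.
2. If there are any, put fresh 1 mM DTT in running and dilution buffers from the first screen, since sites may appear only after reduction.
3. If everything binds, pre-reduce and repeat with DTT before trying dilution, salt or competitor, none of which breaks disulfides.
4. Compare reduced and untreated samples, because this precaution rests on one protein.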